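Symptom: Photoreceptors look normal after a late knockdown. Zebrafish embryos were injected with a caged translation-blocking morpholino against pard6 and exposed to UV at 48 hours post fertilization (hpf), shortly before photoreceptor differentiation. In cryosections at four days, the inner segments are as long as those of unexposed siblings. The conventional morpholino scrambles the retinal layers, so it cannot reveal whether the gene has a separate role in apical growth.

Repeat the experiment with the UV exposure at about 30 hpf, roughly 22 hours before differentiation begins at 52 hpf. The released morpholino only stops new synthesis. It has to bind its target, and the protein already in the cells has to decay, which together can take nearly a day. With a lead of four hours, or even ten, expect little or no phenotype even from a gene that matters.

Although the retina has yet to form its layers at 30 hpf, layering is largely spared, probably because leftover protein carries it through. The exact delay is poorly established, so try 24, 30, 36 and 42 hpf and keep the latest time that gives a strong defect with intact layers. Stain for the protein at 52 hpf before accepting any negative result.

To rule out weak illumination, confirm that exposure at 5 hpf reproduces the conventional knockdown. Keep injected, unexposed siblings until fixation to reveal leakage. Count photoreceptors before interpreting their shape, because you may lose half or more of the rods.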